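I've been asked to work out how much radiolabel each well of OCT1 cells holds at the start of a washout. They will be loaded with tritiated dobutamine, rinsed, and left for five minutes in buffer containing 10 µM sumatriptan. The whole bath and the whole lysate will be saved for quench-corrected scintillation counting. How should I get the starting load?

Dobutamine oxidation is the obvious worry, but I'm counting tritium, whatever molecule carries it.

More interesting is having two substrates on one carrier. Extra users of a limited supply can shortchange one another, much as dense fungal growth barely colours in response to a bacterial signal, possibly because each cell gets too little. Here sumatriptan, even well below its uptake Km, can roughly double retained dobutamine within two minutes, perhaps by obstructing exit from inside. Low occupancy wouldn't excuse ignoring that.

To mislead me, though, it must change the quantity I report. It only shifts label between cells and bath, and I have both in full. I'll use the ordinary mass balance: subtract counter background, scale any aliquots to full volume, and add bath to lysate for each well.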